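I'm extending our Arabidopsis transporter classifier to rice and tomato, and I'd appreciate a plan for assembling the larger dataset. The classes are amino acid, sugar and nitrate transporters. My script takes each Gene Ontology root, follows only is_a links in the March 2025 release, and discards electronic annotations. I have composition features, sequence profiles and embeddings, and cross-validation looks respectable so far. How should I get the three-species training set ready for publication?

Spend most of your effort on the terms your script collects. An is_a link can itself be mistaken, and discarding electronic annotations will not catch that. In the 2025-03-16 release, glutamate-gated ion channels (GO:0004970) sit under amino acid transporters (GO:0015171). Plant glutamate receptor-like channels can therefore enter your class despite conducting inorganic ions.

1. Print each root and its descendants, with definitions and directly annotated proteins.
2. For every term supplying proteins, decide whether the substrate actually crosses the membrane. Binding or gating does not qualify. Trace mismatches towards the root to find the bad link.
3. Drop each misplaced term and everything below it, including GO:0004970.
4. Rebuild the classes from direct annotations to the retained terms, keeping any protein with separate, valid transport evidence.
5. Tabulate families and domains. The receptor-like channels should disappear while the amino acid permeases stay.

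Only a few plant proteins may be affected, and your scores may barely move, so judge the correction by biology. It is unclear how common such links are. If all your contributing sugar and nitrate terms fit, leave those classes alone.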